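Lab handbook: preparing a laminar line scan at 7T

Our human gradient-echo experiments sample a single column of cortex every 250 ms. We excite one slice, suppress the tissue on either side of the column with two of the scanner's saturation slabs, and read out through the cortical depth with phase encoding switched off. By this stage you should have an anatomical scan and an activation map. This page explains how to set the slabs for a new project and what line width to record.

Each point in a line scan sums all the signal that survives across the slice at that readout position. Saturation alone decides how far sideways that sum extends. A slab's edge fades over a distance that scales roughly with its thickness divided by the pulse's time-bandwidth product, so head-covering slabs can leave a line several times wider than the displayed gap.

1. Centre slabs of thickness T at ±(T + G)/2. Treat the gap G as signed, because some systems give roughly 7–9 mm at +4 mm, while others need overlap (negative G) to match that.
2. Turn phase encoding on to see the line. Keep functional timing so that saturation matches the experiment, and collect an unsaturated reference.
3. Begin at or just above your intended positive gap and step downward. Enter overlap only while sufficient centre signal survives, because the slabs also saturate the line. Even a positive gap can cost over a third.
4. Average about ten cross-line profiles per setting. Measure full width at half maximum (FWHM), centre signal relative to the reference, and leakage (outside signal divided by total). Calculate leakage against both FWHM and intended width, since the former flatters broad lines.
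5. Keep the narrowest setting with adequate temporal SNR and record its measured width. Expect 6–9 mm, which suits broad activation in flat cortex.
6. For smaller targets, program four Shinnar–Le Roux bands, whose sharp inner edges allow about 4 mm. Place two inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Add two outer bands (120 mm, product 2.7, 3.8 ms, 120°), keeping their soft edges clear of the line. Use root flipping to reduce peak RF power, and keep TR near 250 ms because SAR becomes limiting around 200 ms.
7. Inspect a saturated, phase-encoded image every session for width, centring and residual fat, because the line data cannot show where sideways signal originated.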